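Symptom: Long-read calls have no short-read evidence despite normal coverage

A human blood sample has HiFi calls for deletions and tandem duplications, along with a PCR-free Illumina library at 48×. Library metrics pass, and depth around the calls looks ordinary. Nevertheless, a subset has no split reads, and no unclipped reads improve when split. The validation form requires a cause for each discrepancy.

A junction can differ clearly from the reference and still be crossed by almost no correctly sequenced Illumina reads. This describes most unsupported human duplications. Matching repeats explain more of the deletions, though a large minority of those are distinguishable too. Normal depth excludes nothing, because it counts erroneous reads and neighbouring copies.

Preparation: For calls at least 4 kb apart, build haplotype-specific consensuses with 2 kb flanks. Accept those with a single expected-size variant, at least three closely agreeing spanning reads and no remaining differences on that haplotype.

Tests: Score all read-length consensus windows spanning a breakpoint against the original reference and a copy carrying only the variant. Divide the copy's wins by the window total. Separately, remap the library to the consensuses and tally junction reads without mismatches or indels, taking confirmed calls as controls.

Interpretation:
- A ratio under 0.3 indicates an uninformative junction, which may also be poorly covered.
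- A ratio of at least 0.5 with under five perfect reads suggests poor sequencing.
- High values on both tests call for reviewing aligner and caller settings.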